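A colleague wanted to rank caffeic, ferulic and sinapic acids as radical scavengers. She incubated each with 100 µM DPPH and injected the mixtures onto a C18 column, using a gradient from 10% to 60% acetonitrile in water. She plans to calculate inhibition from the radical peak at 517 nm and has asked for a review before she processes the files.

These runs probably need repeating. Water-rich gradients reduce DPPH during separation and can erase its peak even at 1 mM, so a missing peak would not prove scavenging. She should first inject DPPH alone at 0.5–3 mM, keeping her gradient and injection volume. She should then plot the radical area (517 nm) divided by the reduced DPPH-H area (330 nm) against concentration, and work where this ratio has levelled off without detector saturation. A final concentration of 2.5 mM is a sensible start, but it rests on one column, so her own plot must decide.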